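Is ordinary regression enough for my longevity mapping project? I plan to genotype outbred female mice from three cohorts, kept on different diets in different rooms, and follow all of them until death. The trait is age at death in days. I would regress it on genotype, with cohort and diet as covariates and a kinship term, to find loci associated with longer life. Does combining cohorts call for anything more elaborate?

Yes, your regression is enough. Cohorts like yours cause trouble when someone divides a treatment's benefit into Gompertz slope and baseline, then reads the slope as an aging rate. In diverse female mice given rapamycin or restricted calories, that division can differ sharply with the cohort even though the benefit repeats.

Your trait is days lived, and your claim is longer life, so no such division enters the analysis. Run the mixed model as planned, set the usual genome-wide significance threshold, and report allele effects in days with confidence intervals.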